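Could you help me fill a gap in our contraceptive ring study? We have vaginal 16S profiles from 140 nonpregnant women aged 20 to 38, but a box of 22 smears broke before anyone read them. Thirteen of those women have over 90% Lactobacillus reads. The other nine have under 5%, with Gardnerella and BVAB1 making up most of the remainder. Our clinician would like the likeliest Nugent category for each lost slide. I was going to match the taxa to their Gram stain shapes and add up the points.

Your plan suits these samples. Adding up points becomes misleading when Lactobacillus, Gardnerella and BVAB1 are all scarce, particularly when Enterococcus or Staphylococcus dominates. Those communities most often score 0–3 even though the sum suggests 4–6. Your nine Lactobacillus-poor samples are rich in Gardnerella and BVAB1, whose shapes the scale was built to count, so you can go ahead.

First, predict 0–3 for the thirteen Lactobacillus-dominated samples. Plentiful large Gram-positive rods earn few or no points, and little else is present to raise the total.

Second, predict 7–10 for the other nine. Scarce lactobacilli should contribute three or four points, abundant small Gram-variable rods about four, and curved rods up to two more.

Third, ask your clinician which boundaries the study uses, since some groups begin the high category at 8.

Finally, enter categories without exact scores, and mark all 22 as inferred from sequencing. You can check the predictions by seeing how the surviving slides from women with similar profiles were scored.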